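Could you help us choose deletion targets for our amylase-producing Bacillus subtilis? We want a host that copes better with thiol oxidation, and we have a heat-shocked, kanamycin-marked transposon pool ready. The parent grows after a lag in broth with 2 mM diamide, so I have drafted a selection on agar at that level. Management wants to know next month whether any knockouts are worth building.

A rushed screen would probably give blank plates and a false verdict that no knockout helps. Broth populations likely clear diamide collectively, while isolated cells on agar are continually resupplied.

First test fresh agar at 0, 50, 100, 200, 300 and 400 µM, using your actual pretreatment, antibiotic and plating density. Screen where colonies stay discrete and satellite-free for 40 hours. Anticipate about 200 µM, with little leeway: halving can admit satellites, and doubling can abolish growth. Choose targets only from picks confirmed in broth, and measure amylase output separately.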